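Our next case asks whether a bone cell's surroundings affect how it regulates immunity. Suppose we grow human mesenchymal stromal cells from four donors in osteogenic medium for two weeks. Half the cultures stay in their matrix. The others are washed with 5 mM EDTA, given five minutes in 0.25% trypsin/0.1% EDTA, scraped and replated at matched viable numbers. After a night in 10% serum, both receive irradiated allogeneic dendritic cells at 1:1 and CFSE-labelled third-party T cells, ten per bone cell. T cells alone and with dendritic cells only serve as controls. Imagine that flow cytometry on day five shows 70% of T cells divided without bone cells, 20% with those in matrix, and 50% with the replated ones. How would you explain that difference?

Both preparations suppress proliferation, but the reduction falls from 50 percentage points in matrix to 20 after replating. Since the replated cells were also trypsinised and scraped, we should ask whether injury could account for that loss.

Trypsin does cleave surface proteins, and scraping kills some cells. However, the exposure is brief, viable numbers are matched, and a night in serum allows reattachment and replacement of much of the surface protein. Suppression then develops over five days, largely through induced activities such as IDO and prostaglandin E2 production. Stromal cells are routinely trypsinised shortly before these assays and still suppress strongly, so lasting damage is unlikely to explain most of this gap.

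Cells counted as viable might also fail to reattach. On a rough proportional estimate, though, more than half would have to be lost, which would be surprising and readily visible the next morning.

The likeliest explanation is therefore that the established surroundings help these osteogenic cells suppress dendritic cell-driven T cell proliferation, and that removing them weakens this ability. The matrix could sustain the cells' suppressive state through adhesion signals or hold regulatory factors near them. The experiment doesn't distinguish those routes from the contribution of established cell contacts, or from matrix acting directly on the immune cells. To locate the effect, you could replate harvested cells onto decellularised matrix, with matrix-only wells alongside. I would expect the matrix to restore at least part of their suppression.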